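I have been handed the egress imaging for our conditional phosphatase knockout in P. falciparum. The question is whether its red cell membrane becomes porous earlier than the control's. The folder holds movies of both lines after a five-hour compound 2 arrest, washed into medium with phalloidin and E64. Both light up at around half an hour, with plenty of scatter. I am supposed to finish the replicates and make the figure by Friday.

Movies like these come about because poration normally precedes bursting by seconds, and E64 keeps cells around for scoring. But it can also make poration and vacuole rupture about twice as late, possibly hiding a fast knockout. I will film both lines without it, timing from washout and setting the window from a 30-minute pilot. If I miss dye entry, bursting gives its upper bound. Since other labs' experience varies, I will keep separate E64 dishes in each replicate and check whether the gap between lines shrinks there.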